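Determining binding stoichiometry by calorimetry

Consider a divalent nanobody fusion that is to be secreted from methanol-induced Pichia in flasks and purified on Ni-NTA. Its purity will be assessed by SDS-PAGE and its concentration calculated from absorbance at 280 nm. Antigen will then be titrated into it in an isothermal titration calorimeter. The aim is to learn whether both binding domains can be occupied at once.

A stoichiometry fitted straight from this preparation could understate the number of working sites. Such nanobodies can retain a yellow pigment despite an excellent gel. The pigment may contribute at 280 nm, and any overestimate of nanobody concentration lowers the apparent number of antigens bound per molecule.

Remove it before measuring concentration. Imidazole washing fails to do so, as do high salt and Triton X-100 in laboratory experience. Lauryldimethylamine N-oxide (LDAO) gives a colorless product without appreciable protein loss.

In 20 mM Tris, 150 mM NaCl, pH 8.0, wash the loaded resin successively with 20 column volumes of 20 mM imidazole, 20 of 1% LDAO, and 30 of buffer only. Elute with 300 mM imidazole and verify that absorbance at 350–500 nm matches the elution buffer.

Binding is known to withstand this treatment in one fusion, so compare a new construct with an untreated portion. The rinse leaves an undetermined amount of LDAO, which should be measured because mismatched detergent can produce heat. Then dialyze both partners into the same buffer and fit the titration using the concentration of the colorless stock.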